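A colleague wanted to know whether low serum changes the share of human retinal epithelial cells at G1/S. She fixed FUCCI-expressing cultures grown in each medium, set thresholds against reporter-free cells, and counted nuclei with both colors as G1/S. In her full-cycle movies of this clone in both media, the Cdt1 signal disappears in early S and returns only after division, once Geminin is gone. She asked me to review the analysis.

Two-color nuclei arise whenever the Cdt1 and Geminin probes are present together. With axolotl FUCCI, that happens at G1/S and again at G2/M, so an EdU pulse spanning G2 and mitosis is needed to tell the unlabeled first group from the labeled second. Her movies show a single overlap, at G1/S, in both media. Her scoring therefore stands, and she can compare the fractions across replicate cultures without EdU. Findings on color order vary among labs, so anyone adopting another line should film a complete cycle, as she did.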